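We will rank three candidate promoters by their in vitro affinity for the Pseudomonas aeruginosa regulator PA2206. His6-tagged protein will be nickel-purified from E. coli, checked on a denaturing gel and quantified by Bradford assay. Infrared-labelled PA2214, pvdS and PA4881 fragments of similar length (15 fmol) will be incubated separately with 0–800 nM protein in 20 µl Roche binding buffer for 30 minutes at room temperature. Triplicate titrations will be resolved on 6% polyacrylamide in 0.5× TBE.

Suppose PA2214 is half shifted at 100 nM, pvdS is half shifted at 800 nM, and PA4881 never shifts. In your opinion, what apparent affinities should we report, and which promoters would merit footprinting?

I'll begin with the DNA: 15 fmol in 20 µl is 0.75 nM. Binding therefore consumes very little protein at either midpoint, and the half-shift concentration approximates the apparent dissociation constant.

At 800 nM, protein is in roughly thousandfold excess, so could it be sticking to any DNA? Occupancy here depends on concentration and affinity, and a large excess is normal in such a titration. If indiscriminate binding shifted half of pvdS, it should also visibly shift the similarly sized PA4881 fragment. It doesn't, so I read both shifts as sequence preference.

Next I ask what is lost on the way to the number. Bradford counts inactive protein along with active protein, and some complexes may dissociate in the gel. Both make binding look weaker. With one preparation, the inactive fraction scales both values equally, while gel losses would have to differ greatly between probes to explain an eightfold gap. I would quantify the disappearance of free probe, so that smeared complexes count as bound, and expect the order to hold.

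I would report apparent dissociation constants of about 100 nM for PA2214 and roughly 800 nM for pvdS, expressed as total protein monomer. The pvdS value is less precise because the titration ends at its midpoint. For PA4881, I would report no detectable binding up to 800 nM, without assigning a constant. Both PA2214 and pvdS merit footprinting, with PA2214 first and pvdS probably needing a few micromolar protein for clear protection. PA4881 is useful as the negative control.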